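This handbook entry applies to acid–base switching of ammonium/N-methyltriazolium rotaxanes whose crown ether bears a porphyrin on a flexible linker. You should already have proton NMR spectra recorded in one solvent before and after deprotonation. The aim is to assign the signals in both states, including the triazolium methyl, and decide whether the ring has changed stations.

The triazolium methyl starts out shielded, probably because the protonated dication folds its porphyrin against the vacant station.

1. Seek N–CH₃ about 0.6 ppm downfield after deprotonation, because shuttling should disrupt that contact. Porphyrin-free references predict the wrong direction.
2. Verify switching from the triazolium C–H (about +1.5 ppm) and ammonium-flanking CH₂ groups (about −1.2 ppm), because they track ring position more reliably.
3. Check that a porphyrin-free analogue gives an upfield methyl shift, because the folding explanation comes largely from modeling.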